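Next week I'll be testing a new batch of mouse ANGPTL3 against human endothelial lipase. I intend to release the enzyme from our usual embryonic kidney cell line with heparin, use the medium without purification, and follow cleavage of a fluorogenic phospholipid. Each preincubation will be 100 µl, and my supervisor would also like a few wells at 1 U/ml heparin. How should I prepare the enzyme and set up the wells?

Give each heparin concentration its own ANGPTL3-free wells, incubated just as long as the test wells. With unpurified human enzyme from HEK 293T cells, 1 U/ml heparin can hasten activity loss at 37°C while also blocking ANGPTL3. A single untreated baseline could therefore show inhibition where there is none.

Harvest in 0.1 U/ml heparin and keep the medium cold. Put 8 µl into each 100 µl preincubation, which gives 0.008 U/ml, low enough to preserve ANGPTL3 inhibition. Whether that trace alters the half-life is unsettled, so keep the volume of medium constant.

Set up replicate wells with no addition, with ANGPTL3, with heparin raised to 1 U/ml, and with both, balancing the volumes with the appropriate buffers. Hold them all at 37°C for 30 minutes, then add substrate and measure the rates. Accept the activity lost to warming, because inhibition is much weaker at room temperature.

At each heparin level, compute 1 − (rate with ANGPTL3 / rate without ANGPTL3). Judge the new batch on the 0.008 U/ml pair.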